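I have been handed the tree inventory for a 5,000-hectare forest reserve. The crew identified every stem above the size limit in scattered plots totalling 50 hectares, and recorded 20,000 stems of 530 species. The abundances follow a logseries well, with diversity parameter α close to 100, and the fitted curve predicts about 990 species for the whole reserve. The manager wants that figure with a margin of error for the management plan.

Fisher's variance, roughly α ln 2, would give me a standard error of 8, but it ignores that we sampled only 1%. I must work from our counts and areas. With s species, n stems, sampled area a, reserve area A and estimated total S, I set ω = aα/n, U = S − s, x = a/(a + ω) and X = A/(A + ω). Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The standard error is 31, nearly four times larger. I will report 990 ± 60, conditional on the logseries holding throughout the reserve.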